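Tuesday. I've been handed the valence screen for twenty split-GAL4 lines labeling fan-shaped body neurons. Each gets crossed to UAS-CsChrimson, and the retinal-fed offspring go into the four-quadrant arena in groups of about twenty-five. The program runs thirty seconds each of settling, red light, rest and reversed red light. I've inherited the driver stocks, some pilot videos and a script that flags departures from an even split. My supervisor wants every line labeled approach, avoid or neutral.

Before collecting virgins, I need to know what a fly with no targeted neurons would score. The script assumes zero. But empty split-GAL4 flies with the effector can be drawn to red light, so I could label inert lines attractive and discard aversive ones that land on zero.

That means a twenty-first cross, with both empty hemidrivers at matching insertion sites and the same CsChrimson stock. I won't borrow our empty conventional GAL4, which can be indifferent when the split version isn't. Controls get the same rearing, retinal and light, and run between experimental groups daily. The attraction isn't widely documented, so I'll plot ours by day to see its size and stability.

Each group gives one score, (lit − dark) / total, averaged over the final five seconds of both light periods. I'll rewrite the script to test line mean minus control mean, using standard error √(s₁²/n₁ + s₂²/n₂) from the standard deviations and group counts, corrected for twenty comparisons. Reliably negative means avoid, and reliably positive means approach. I'm deciding now that neutral requires the difference's whole interval within ±0.1.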